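An activity that is merely held down can resurface under enough pressure. Mouse cells immortalised with the protein large T are often assumed to have no working p53, a regulator of damage responses. Yet persistent, severe DNA damage can induce its target genes, probably by activating the portion that escapes control.

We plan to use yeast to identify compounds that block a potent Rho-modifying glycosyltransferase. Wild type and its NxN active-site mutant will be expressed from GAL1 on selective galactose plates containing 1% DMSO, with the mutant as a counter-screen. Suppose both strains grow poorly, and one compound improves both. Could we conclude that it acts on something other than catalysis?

The counter-screen assumes that weakened means inert.

| Mouse cells | Yeast |
|---|---|
| Restrained p53 | Mutant with probable residual activity |
| Severe damage | Strong induction |
| Target genes respond | Growth is inhibited |

A true inhibitor could therefore rescue both strains and be wrongly discarded.

We couldn't draw that conclusion, because inhibition by the induced mutant isn't known to be independent of catalysis. The cleaner contrast may be on glucose, where wild type can inhibit growth, probably through leak, while the mutant grows. Spot both strains and vector there in fivefold dilutions, with and without compound. If only wild type is inhibited, look for its rescue. Since lowered expression could also rescue it, confirm by assaying the enzyme in vitro.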